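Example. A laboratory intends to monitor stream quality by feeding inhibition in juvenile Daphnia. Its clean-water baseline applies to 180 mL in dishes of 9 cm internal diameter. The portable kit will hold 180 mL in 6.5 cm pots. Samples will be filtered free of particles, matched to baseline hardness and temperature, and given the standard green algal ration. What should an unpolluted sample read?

Solution. Silt might be expected to interfere with feeding, but filtration removes it. What remains is that test and reference animals occupy different arenas. Whenever behaviour serves as a detector, any response to the apparatus is added to the response to the sample.

Here water depth divided by diameter is about 0.3 for the baseline and 0.8 for the kit. Daphnia happen to rest more and travel more slowly at the higher ratio, and so probably encounter fewer cells. An unpolluted sample should therefore read below baseline, and a healthy stream could be reported as contaminated.

Taller, narrower water reduces grazing in its own right, and neither normal oxygen readings nor algae-only blanks will expose the loss. The kit should reproduce the baseline geometry, with water 9 cm wide and 2.8 cm deep. Failing that, the laboratory should measure the offset in clean water, using six grazed vessels and six blanks of each shape, and thereafter judge samples against clean-water animals in identical pots.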